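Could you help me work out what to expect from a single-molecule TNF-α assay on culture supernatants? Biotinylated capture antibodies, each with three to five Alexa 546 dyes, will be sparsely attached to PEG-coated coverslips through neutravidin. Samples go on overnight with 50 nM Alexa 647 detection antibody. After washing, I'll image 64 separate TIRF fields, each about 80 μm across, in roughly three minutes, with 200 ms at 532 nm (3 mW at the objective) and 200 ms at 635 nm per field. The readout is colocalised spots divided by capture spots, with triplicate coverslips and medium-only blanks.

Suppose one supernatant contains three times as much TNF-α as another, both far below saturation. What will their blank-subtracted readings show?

Far below saturation, the fraction of capture antibodies holding TNF-α is approximately proportional to its concentration. Dividing by capture spots corrects for differences in coating density, and subtracting the blank removes nonspecific binding and chance overlap.

Bleaching of Alexa 546 could matter if it erased capture spots before they were counted. However, 3 mW over an 80 μm field is roughly 60 W/cm², which is modest for single-molecule imaging, and these dyes typically last seconds or longer at that intensity. Each fresh field receives only 200 ms of green light, since the three minutes are spread over 64 positions. An antibody would also have to lose all three to five dyes to disappear. The rare loss would remove occupied and empty antibodies alike, in both samples, leaving the ratio essentially unchanged.

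Provided both signals are clearly above the blank, the more concentrated supernatant should give about three times the blank-subtracted reading of the other, within counting error and variation between coverslips.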